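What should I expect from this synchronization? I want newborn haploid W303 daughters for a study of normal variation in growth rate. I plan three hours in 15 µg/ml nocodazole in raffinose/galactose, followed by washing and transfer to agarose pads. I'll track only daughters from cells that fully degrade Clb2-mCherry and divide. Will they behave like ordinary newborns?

Best answer: Your filter takes passage through a quality control as proof of quality. Such controls can give way while a defect remains, so faulty products get through with the sound ones. Here the spindle checkpoint probably loses strength as kinetochores reattach, letting chance trigger anaphase before the last is ready. Daughters with wrong chromosome numbers may then grow poorly, exaggerating your "normal" variation.

Neither Clb2 loss nor division shows that the checkpoint was satisfied. After this treatment, some 60% of complete degraders start with Mad2 still at kinetochores, despite the wash. For your purpose, picking newborns from untreated movies is simplest. If you need the arrest, film Mad2-GFP from G1 and keep divisions in which localization is below 1.1 times the G1 maximum when Clb2 starts falling. Check them with a marked chromosome: if it missegregates at frequency p, about 1 − (1 − p)^16 of divisions have an error, assuming that all chromosomes behave alike and independently.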